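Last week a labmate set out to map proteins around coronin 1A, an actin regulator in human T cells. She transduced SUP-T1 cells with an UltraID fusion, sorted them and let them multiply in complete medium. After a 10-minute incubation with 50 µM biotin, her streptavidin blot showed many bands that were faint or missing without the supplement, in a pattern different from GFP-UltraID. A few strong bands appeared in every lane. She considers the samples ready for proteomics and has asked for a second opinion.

I agree with her reading. Work on T cells does warrant a glance at the labeling conditions, because primary human T cells expanded in culture may show nothing after so short a pulse. Those cells are best started on 500 µM biotin overnight, for 16 hours, in their regular medium. SUP-T1, though, is an established lymphoblast line, and her blot already shows what is required: the signal depends on added biotin, and the pattern depends on the bait. The strong shared bands are most likely the cells' naturally biotinylated carboxylases.

She should scale up with 50 µM for 10 minutes, exactly as before. Raising the dose or extending the incubation would solve no problem here and might add bystanders to her list.

For the full experiment, she should carry along the GFP fusion, untransduced cells and unsupplemented samples, and wash away free biotin before lysis and capture. Enrichment of expected neighbors, such as Arp2/3 subunits, and agreement with an independent repeat will tell her which hits deserve follow-up.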